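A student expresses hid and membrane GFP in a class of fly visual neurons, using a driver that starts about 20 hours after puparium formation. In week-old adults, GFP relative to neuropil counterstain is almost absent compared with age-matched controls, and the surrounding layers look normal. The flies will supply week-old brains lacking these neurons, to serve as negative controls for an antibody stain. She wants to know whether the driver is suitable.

1. When can an adult check overstate ablation?

It can mislead when cells must be absent during development. Hid-driven removal can take days, with perhaps half the membrane signal remaining two days after onset, so drivers must be judged within the relevant window.

2. Which window matters here?

She needs the neurons absent only in week-old adults, which is exactly when she measured their loss.

3. What should she do?

She should use this driver, report loss as 1 − (mean ablated ratio / mean control ratio), and proceed with staining. A pupal time course would not change her decision.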